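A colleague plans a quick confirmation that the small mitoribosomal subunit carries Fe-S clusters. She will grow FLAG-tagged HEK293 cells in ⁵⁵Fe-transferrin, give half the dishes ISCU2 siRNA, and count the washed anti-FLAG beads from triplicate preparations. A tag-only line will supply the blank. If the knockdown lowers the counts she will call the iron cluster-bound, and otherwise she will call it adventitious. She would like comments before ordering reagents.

A quick verdict of "adventitious" could throw out real clusters. Cells lacking ISCU2 build up iron, and mitoribosome counts may climb instead of falling. The surplus might settle on the beads as aggregates, or it might stick to the ribosome, where her blank would not reveal it.

Not every lab gets this result, so she should check her own preparations. She needs bait and blank both with and without verified knockdown, lysate as well as bead counts per unit of input protein, and a blot of the recovered complex. Lower bait counts with stable background and recovery would support her original test. Level or higher counts with more lysate iron or background would leave the question open, and no change anywhere would call for independent evidence.

I would also order siRNAs against mS25 and bS18m, which ligate the clusters, and use them together whenever surplus iron could be hiding a drop. If bead counts then approach the blank while lysate ⁵⁵Fe matches the mock, she should assign the iron to the particle.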